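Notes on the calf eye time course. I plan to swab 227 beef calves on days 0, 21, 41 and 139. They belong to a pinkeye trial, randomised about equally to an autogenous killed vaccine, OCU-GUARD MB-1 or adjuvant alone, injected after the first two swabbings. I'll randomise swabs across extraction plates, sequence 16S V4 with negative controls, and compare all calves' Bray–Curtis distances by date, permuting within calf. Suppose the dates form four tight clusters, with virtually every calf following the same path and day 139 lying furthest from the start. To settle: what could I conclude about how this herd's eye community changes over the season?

V4 sequencing gives the relative abundances of bacterial groups in each swab, usually to about genus level. Bray–Curtis measures how little of that abundance two swabs share. Permuting within calf tests whether date matters once each animal serves as its own reference, and randomising the extraction plates keeps plate effects from lining up with date. Four tight clusters would therefore mean that calves resemble their herdmates on the same day more than they resemble themselves at other visits.

Could pooling the trial arms create or bend that path? About two thirds of the calves receive a vaccine, and an immune response might shift Moraxella or its competitors. But the arms are randomised, and roughly 75 calves receive adjuvant alone. If vaccine antigens drove the large movements, those calves would part company with the rest after injection, and the later clusters would split or spread. Tight clusters, with virtually every calf taking the same route, show the opposite. A small effect on a few taxa could sit inside the clusters without altering the overall course. All arms do receive an injection, but a brief reaction to adjuvant away from the eye is a poor explanation for a community that lies furthest from baseline months later. Pooling is sound for this question.

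I could conclude that this herd's eye community undergoes a marked, shared change in composition over the season. It is distinct at each of the four visits, and by day 139 it shows its greatest observed departure from the starting state. The calves age as weather, flies and diet change, so I would describe this as change over time without assigning it to one of those causes. The next step is to identify which taxa rise and fall between visits and plot their relative abundances by date.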